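Serine 505 of the enzyme phospholipase D1 receives an activating phosphate. Replacing it with alanine prevents this, but reportedly also destroys resting activity, for reasons unknown. The missing response to stimulation therefore overstates the phosphate's role.

The protein ATG2A holds two membranes together and passes lipids between them. Mutants described as unable to pass lipids can also hold poorly, so their failure in cells cannot be assigned to transfer alone. In each case, an unintended loss accompanies the intended one.

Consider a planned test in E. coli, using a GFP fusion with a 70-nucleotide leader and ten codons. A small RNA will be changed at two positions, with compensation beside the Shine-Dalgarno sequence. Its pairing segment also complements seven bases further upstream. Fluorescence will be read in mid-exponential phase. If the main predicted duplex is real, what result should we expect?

The altered part may have two duties, and damage to such a part tends to affect both. The main duplex corresponds to lipid transfer, the intended casualty, and the upstream duplex to membrane holding. Here, though, overlooking the second loss would make us reject something true, because our repair would be incomplete.

A clean switch cannot be assumed. The same sRNA bases can pair at two sites, so mutant sRNA may fail to repress the compensated reporter while wild-type sRNA still does. How often this happens is unknown. Mask the top site, repeat the prediction and inspect the sequence by eye. Compensate the plausible sites separately and jointly, and assay every reporter with empty vector and both sRNAs. If only the joint mutant responds well to mutant sRNA while escaping wild type, both sites contribute.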